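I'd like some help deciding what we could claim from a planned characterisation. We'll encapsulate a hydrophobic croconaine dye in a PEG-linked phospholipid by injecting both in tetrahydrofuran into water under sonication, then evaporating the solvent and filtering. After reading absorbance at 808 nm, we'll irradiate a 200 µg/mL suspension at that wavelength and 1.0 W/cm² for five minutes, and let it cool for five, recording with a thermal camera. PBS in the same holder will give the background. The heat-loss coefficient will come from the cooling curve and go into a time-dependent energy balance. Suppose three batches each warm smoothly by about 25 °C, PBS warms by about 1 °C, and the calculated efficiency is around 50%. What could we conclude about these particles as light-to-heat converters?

Let's put up a rough energy budget, assuming 1 mL and a 1 cm² beam. We deliver 300 J. If most is absorbed and half becomes heat, we get about 140 J, against 105 J needed to warm the water by 25 °C. That leaves a reasonable allowance for losses. The PBS rise is only 4% of the signal, so the holder and solvent can't explain it.

Could the dye run out through bleaching? We supply roughly two millimoles of photons to at most a few tenths of a micromole of dye, so each molecule is excited ten thousand times or more. Losing a tenth would take about one destructive event per hundred thousand excitations. Croconaines relax very rapidly, form little triplet or singlet oxygen, and tolerate 50 °C, so substantial loss in five minutes is unlikely. Modest fading would also make our efficiency slightly low, since we use the starting absorbance.

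We can conclude that these particles are effective, reproducible light-to-heat converters, with an efficiency of about 50% at 808 nm under these conditions. We should report volume, absorbance and beam geometry alongside it. Repeated cycles and a post-irradiation spectrum would be needed only to add a claim about durability.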